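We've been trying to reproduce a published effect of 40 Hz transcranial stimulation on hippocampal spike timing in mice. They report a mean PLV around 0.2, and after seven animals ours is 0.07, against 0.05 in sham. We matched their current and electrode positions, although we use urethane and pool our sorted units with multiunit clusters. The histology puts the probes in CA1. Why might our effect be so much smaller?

My best bet is that pooling and urethane are both shrinking the effect. Check the pooling first, because that needs no new animals. At present, 0.07 against 0.05 may be no effect at all, so look at the paired differences by animal.

- Multiunit clusters mix cells with different preferred phases, which cancel. Reanalyze only well-isolated units, separating putative interneurons from pyramidal cells, as interneurons tend to follow gamma frequencies better. Compute locking per unit before averaging.
- Urethane lowers firing and changes hippocampal gamma, which matters most if their mice were awake. Split your recordings into theta and slow-wave periods and see whether locking emerges in either.
- The two PLVs may not be comparable. Random spikes give about 0.89 divided by the square root of the count, so 20 spikes yield 0.2 and 300 yield 0.05. Use pairwise phase consistency to avoid that bias, and check their sham value and whether they averaged only significant cells.
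- Your field may be weaker despite the matched current, because electrode area, skin and fluid around the craniotomy all affect shunting. Estimate it from the stimulus voltage gradient across your probe, remembering that this gives only the component along the shank. Around 1 V/mm would be very strong, while around 1 V/m is near the threshold for detectable effects.
- Artifact could have inflated their value or hidden some of your spikes. Check your waveforms and spike amplitudes across stimulus phase, and see what controls they report.

If reanalysis doesn't close the gap, run two or three mice with interleaved sham and 0.5, 1 and 2 times the current, within safe limits, ideally awake and then under urethane. Ask the authors for per-unit values and spike counts too. If a verified field in a matched state still gives little, you have a credible failure to replicate.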